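About 1 mM indole helps ordinary Pseudomonas survive ampicillin on agar. Some mutants get no benefit at that dose but are protected at a lower or higher one, possibly because indole both stresses cells and rouses their defences. Testing only the usual dose makes the mutated gene seem indispensable.

In general, a response that has moved to different conditions looks lost if you search only where it used to be.

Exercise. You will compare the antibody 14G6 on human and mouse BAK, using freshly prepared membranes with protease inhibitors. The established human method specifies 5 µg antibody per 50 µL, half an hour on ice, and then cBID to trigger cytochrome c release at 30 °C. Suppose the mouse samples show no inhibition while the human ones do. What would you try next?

Solution. The variant has been examined at just one setting, chosen for the reference, so a shifted requirement is indistinguishable from an absent response. Mouse BAK matches the mutant, and pre-incubation temperature matches the indole dose. Declaring the antibody species-specific would repeat the error of declaring the gene essential.

The indole optimum can move either way, but here the direction is known. Mouse BAK binds 14G6 slowly, possibly because a loop must uncover the epitope, and it needs warmth. Warming after cBID leaves binding to compete with irreversible activation.

Repeat with both species pre-incubated for 30 minutes at 30 °C before cBID, keeping the ice samples for comparison. Add warmed controls without cBID, with and without antibody. On a native gel, binding should rise along with inhibition. If protection remains partial, lengthen the incubation until binding stops increasing, then raise the concentration, since time cannot compensate for weak affinity. Assess mouse reactivity under those conditions.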